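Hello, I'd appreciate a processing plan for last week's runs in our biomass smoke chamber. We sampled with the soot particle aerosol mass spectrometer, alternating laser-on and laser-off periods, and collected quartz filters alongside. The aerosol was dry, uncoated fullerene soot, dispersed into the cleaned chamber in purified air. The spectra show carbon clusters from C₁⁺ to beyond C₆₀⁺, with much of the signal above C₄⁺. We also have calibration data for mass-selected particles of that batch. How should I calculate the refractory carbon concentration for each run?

Most people would start by summing all the carbon clusters, and that is right for these runs.

The full sum becomes misleading in fresh, organic-rich smoke from smoldering biomass. There the laser probably chars organics, adding C₅⁺ and larger ions, and you would count only C₁⁺–C₄⁺. Your particles are uncoated fullerene soot in clean air, so there is essentially no organic material to char. The large clusters come from the sample, and you should keep them.

1. Fit the whole cluster series, including the fullerene ions, at the best resolution available. Check the mass calibration at the high end so that those peaks are assigned correctly.

2. Subtract the instrument background measured on particle-filtered air, as you normally would.

3. Compare the C₁⁺/C₃⁺ ratio with that of your calibration particles. If background organics have raised C₁⁺, constrain it from C₃⁺ in the standard way.

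4. Derive the relative ionization efficiency, RIE, from your mass-selected particles, using exactly the ion range that you will sum in the chamber data. This deserves the most care, because an RIE based on a few small ions would overstate the mass when applied to the entire series. Confirm that laser power and alignment were comparable, since they can change the response.

5. Calculate refractory carbon as ΣCₙ/(RIE × CE) for the laser-on periods, with signals in nitrate-equivalent mass. CE is the collection efficiency, which depends on how well the particle beam overlaps the laser. Avoid correcting twice for any loss already included in your calibration.

6. Average each run over its filter sampling period and apply any dilution correction.

7. Compare those averages with blank-corrected total carbon from the quartz filters. Total carbon is suitable because the soot is your only particulate carbon source. If the values disagree, examine collection efficiency, calibration and sampling line losses first.

Report the concentrations together with the ion range, RIE and CE that you used.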